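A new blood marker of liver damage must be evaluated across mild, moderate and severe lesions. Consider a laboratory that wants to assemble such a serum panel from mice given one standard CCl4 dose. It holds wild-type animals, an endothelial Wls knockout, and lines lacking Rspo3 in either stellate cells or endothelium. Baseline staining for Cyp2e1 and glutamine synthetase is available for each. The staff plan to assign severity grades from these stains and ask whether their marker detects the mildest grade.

Severity grades must come from measured injury. Endothelial Wls knockouts can retain several Cyp2e1-positive layers yet show neither necrosis nor raised ALT/AST. Labelling them mildly injured would make a sound marker appear insensitive. Nor does altered zonation guarantee protection. Stellate Rspo3 loss narrows the Cyp2e1 zone and mainly spares the midzone, whereas endothelial Rspo3 loss affects glutamine synthetase without changing injury.

Begin with a pilot in which every line has a vehicle group and identically dosed controls. Measure ALT/AST on day 2, and examine necrosis and perivenous macrophages on days 3–5. Add an earlier blood sample, because the sparse Wls evidence cannot exclude transient damage. Grade each animal against its genotype's baseline, and classify those without changes as having no detectable injury. Repeat the pilot for any new dose or toxicant.

If the marker must also track healing without endothelial Wnts, use an inducible Wls line. Administer CCl4, follow with three daily tamoxifen doses, and verify that initial injury matches that of Cre-only controls before comparing later samples.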